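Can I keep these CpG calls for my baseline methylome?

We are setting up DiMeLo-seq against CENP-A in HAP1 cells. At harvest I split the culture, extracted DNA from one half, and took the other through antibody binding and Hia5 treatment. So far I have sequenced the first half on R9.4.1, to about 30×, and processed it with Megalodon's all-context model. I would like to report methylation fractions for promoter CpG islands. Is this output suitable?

Yes, you can use it. That model becomes unreliable for CpGs when the same molecules carry added 6mA, which alters the current around them. Your sequenced DNA came from the half that never met Hia5, and Megalodon performs well on such DNA. Apply your normal confidence and coverage filters, then divide methylated calls by all confident calls in each island.

The treated half will be a different matter. For those reads, get CpGs from Nanopolish or nanoHiMe and score adenine methylation separately in windows of about 50 bp.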